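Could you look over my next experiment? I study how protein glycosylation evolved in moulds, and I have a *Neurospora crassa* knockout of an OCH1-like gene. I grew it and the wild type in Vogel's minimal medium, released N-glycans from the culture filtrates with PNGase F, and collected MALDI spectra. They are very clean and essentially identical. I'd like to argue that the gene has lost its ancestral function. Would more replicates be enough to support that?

Replicates won't tell you whether your wild type uses this enzyme in Vogel's medium. If it doesn't, the knockout has nothing to lose. *Aspergillus fumigatus* looks like its own och1 mutant in minimal medium, yet makes Och1-dependent glycans in Sabouraud broth. The inducing ingredient is unknown and *Neurospora* may differ, so I would proceed as follows.

First, grow both strains in several media, including Sabouraud, with Vogel's alongside. Share one batch of each between strains and work up uninoculated blanks to identify foreign glycans.

Next, put the gene back into the knockout under a constitutive promoter and include that strain. Analyse total secreted protein, run Man5GlcNAc2 to Man9GlcNAc2 standards, and extend your mass window well above them.

Accept signals that occur in wild type, are absent from knockout and blank, and return with the gene. Check them by mannosidase digestion. Signals found only with constitutive expression mean that the enzyme is active and you should try more media. If nothing differs anywhere, verify expression and consider overlapping enzymes before claiming lost function.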